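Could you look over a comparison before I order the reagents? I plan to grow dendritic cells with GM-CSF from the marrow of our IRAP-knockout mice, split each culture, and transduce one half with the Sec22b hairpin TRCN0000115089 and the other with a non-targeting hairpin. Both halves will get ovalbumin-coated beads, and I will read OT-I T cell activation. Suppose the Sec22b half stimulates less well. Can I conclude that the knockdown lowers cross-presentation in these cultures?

Yes, and your design can stay as it is. The concern with this hairpin arises in GM-CSF mouse marrow dendritic cells that have IRAP. There it almost abolishes peripheral staining for IRAP and syntaxin 6, both markers of storage endosomes. Since lacking IRAP is enough to impair cross-presentation, a weaker T cell response in those cells cannot simply be credited to failed ER delivery.

Your two halves, however, come from the same IRAP-knockout marrow. Neither has any IRAP to lose, so its loss cannot account for a gap between them, and plotting IRAP against residual Sec22b would tell you nothing.

Follow the ordinary routine. Confirm Sec22b depletion by immunoblot, check that viability and bead uptake are comparable, and plate equal numbers of live cells. Titrate the beads so that the control gives a clear response, since the knockout background will start low. Include SIINFEKL peptide to check presentation that needs no processing, and repeat with independent marrow preparations.

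If the difference holds with those controls matched, report that the knockdown lowers cross-presentation in IRAP-deficient cells.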